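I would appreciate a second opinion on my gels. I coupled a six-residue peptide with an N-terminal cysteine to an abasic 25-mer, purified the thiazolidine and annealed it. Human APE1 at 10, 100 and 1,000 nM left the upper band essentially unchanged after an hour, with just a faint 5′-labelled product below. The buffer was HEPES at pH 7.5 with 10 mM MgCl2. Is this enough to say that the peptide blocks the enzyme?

Gels like yours arise when high magnesium suppresses adduct incision while APE1 cuts a little contaminating abasic DNA. More protein scarcely helps. Repeat at pH 6.8 with 0.1 mM MgCl2, making sure carried-over EDTA does not remove the metal. About 20 nM enzyme should saturate this slow reaction, so follow the upper band for at least 40 minutes beside an enzyme-free control. Then label the 3′ end and check for a peptide-bearing product migrating above the ordinary abasic product. Claim a block only if prolonged digestion with excess enzyme fails in both buffers.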